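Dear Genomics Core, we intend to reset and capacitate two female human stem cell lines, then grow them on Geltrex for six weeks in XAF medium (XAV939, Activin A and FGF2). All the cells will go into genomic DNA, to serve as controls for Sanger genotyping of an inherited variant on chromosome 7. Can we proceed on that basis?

Thanks for the details. Your plan holds freshly converted cells for weeks under part of the treatment that converted them, which is no assurance that their new state will last. In capacitated female cells, the vulnerable state is X inactivation. Despite continued Wnt inhibition, XIST can disappear in XAF within about 50 days, whereas it persists in E8. Nobody knows why, and your cultures may well lose their XIST clouds and H3K27me3 domains.

For that to mislead you, though, your measurement would have to depend on expression or chromatin. You are reading the sequence of an autosome, which is the same whether the second X is silent or active. Please go ahead in XAF and submit the DNA as usual.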